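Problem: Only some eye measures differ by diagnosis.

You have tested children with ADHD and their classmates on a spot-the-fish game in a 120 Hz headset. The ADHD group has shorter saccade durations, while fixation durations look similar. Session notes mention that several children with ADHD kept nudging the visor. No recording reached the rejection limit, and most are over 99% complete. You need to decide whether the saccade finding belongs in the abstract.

The visor nudging was noted in one group, which suggests that this group may have more tracking gaps. A gap of a few frames can remove much of a saccade, so nearly complete recordings can still yield biased durations.

Work out the percentage of invalid samples during each child's game. Run a rank-sum test between groups and plot duration against the percentage. Then fit `duration ~ group + age + sex` with and without a continuous `percent_invalid` term. Do not leave that term out on the grounds that fidgeting is part of ADHD. A symptom that disturbs the camera still creates measurement error.

Present the two group coefficients and the loss slope with confidence intervals, distinguishing a smaller effect from a less certain one. Try `log(1 + percent_invalid)` if a few recordings dominate. Adjustment cannot help if the groups' losses do not overlap.

Describe the finding as robust in the abstract only if it withstands adjustment. Failing that, say that diagnosis and tracking quality could not be separated, which leaves a true effect possible.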